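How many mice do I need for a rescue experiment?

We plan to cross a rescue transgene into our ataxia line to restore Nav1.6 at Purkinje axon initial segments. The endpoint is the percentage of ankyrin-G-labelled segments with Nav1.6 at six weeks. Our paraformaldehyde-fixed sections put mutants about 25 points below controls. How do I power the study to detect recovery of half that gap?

First confirm that there is a gap to rescue. Paraformaldehyde or a weak antibody can produce more false negatives in one genotype, and with better staining both may prove almost entirely positive.

Stain a small glyoxal-fixed cohort using a Nav1.6 antibody optimised on controls. Identify segments by the Kv1.2-positive pinceau, provided both groups have it, to avoid the granule layer's ankyrin-G clutter. Once controls approach 100%, base your power calculation on the remaining difference and between-mouse variance. If none remains, consider recording sodium current, which could still be reduced.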